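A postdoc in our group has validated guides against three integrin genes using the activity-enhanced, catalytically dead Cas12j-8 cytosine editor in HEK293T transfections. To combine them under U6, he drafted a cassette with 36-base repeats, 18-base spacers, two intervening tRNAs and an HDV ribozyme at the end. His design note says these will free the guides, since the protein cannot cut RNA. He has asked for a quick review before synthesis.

Build a version without the tRNAs and ribozyme first. His reasoning describes purified Cas12j, which needs RuvC to process its guides. In HEK293T cells, the engineered dead editor can nevertheless edit three sites from a plain array at roughly single-guide levels, and it continues to work without the ribozyme.

The cassette should run from U6 through three repeat-spacer pairs to the terminator. That takes 3 × (36 + 18) + 7 = 169 bases before cloning ends. The two tRNAs alone would add about 140.

He should transfect this array, each single guide, and a pool of the three single-guide plasmids in replicate, with editor and total guide DNA fixed. For every target base, he should divide array editing by control editing. If the array equals the pool within replicate scatter, he can keep it. If both trail the single guides, dose or competition is the likely explanation. If the array alone trails, he can try reordering spacers, a terminal repeat or a 3′ ribozyme, and then internal tRNAs. Those remedies are unproven, and support for bare arrays is still slim, so the comparison matters.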